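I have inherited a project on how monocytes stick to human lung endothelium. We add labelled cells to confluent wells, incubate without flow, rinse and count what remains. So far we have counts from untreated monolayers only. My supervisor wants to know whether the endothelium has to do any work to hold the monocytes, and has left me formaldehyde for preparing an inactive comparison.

I should use unfixed, metabolically inhibited endothelium, and keep formaldehyde as a separate test of surface modification. Aldehydes can raise microfilarial attachment to endothelium tenfold or more. Anything similar with monocytes could hide a real need for activity. That evidence is thin and labs disagree, so I must compare both treatments here.

I will find the lowest sodium azide dose that inactivates the cells without opening gaps, apply it for two hours at 37°C, and wash five times with warm PBS. My biggest worry is recovery, which would make activity look dispensable. I will therefore measure metabolism and coverage after washing and at the endpoint, and check monocyte health for carryover.

Live, azide-treated, fixed and coated cell-free wells will run together in matched serum, with an inoculum that keeps fixed wells countable.

For each of n independent experiments, I will calculate d = ln(azide count/live count). The ratio's 90% interval is exp[mean(d) ± t × SD(d)/√n], with n − 1 degrees of freedom. Only an interval inside my preset margin supports equivalence. Lower binding on intact monolayers would suggest that activity matters.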